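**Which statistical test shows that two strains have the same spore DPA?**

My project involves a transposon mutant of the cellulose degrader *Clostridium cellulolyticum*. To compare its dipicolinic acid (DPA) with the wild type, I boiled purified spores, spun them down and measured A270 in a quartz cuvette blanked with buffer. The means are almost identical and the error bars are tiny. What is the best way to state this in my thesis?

**Best answer**

No test on those numbers can show equal DPA, because A270 also counts nucleotides, proteins and other material. A practically DPA-free mutant can out-absorb the wild type before boiling and look normal afterward. That behavior is known in *C. difficile*, though how widely it applies is unclear.

To find out for your strain, divide each of three independent preparations per strain into two tubes (1 ml, around 2 × 10^7 spores each). Boil one for an hour and leave its partner at 37°C. Clear both, then subtract each unboiled reading from its own boiled reading. Show the raw values too.

Follow up with terbium, even if the differences agree. Use 10 µl of supernatant plus 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, and read at 270 nm excitation and 545 nm emission 15 minutes later. Calibrate in the same buffer, stay in the linear range and check spike recovery.

Run your statistics on DPA per spore, calculated as (boiled − unboiled concentration) × extract volume / spore count, with one value per preparation.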